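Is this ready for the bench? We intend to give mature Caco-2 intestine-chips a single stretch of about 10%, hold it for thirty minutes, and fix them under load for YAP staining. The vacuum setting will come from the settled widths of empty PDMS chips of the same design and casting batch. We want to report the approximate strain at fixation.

You're letting an unloaded device represent one with a soft layer attached. Such a layer can impede motion much more than its stiffness suggests, but viscous resistance acts only while the shape is changing. After thirty minutes at constant load, stiffness alone sets the strain, and the PDMS supplies nearly all of it.

The cells can show up on release, when mature epithelium may slow the time constant from about 0.7 to 1.0 s, probably by damping. Compared with a cell-free chip, that gives a contact-free gauge of integrity, though results are mixed across labs and you should verify it locally before any such use. Your measurement is static, which is where empty chips serve well. Read off the pressure for 10%, hold it and fix as planned.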